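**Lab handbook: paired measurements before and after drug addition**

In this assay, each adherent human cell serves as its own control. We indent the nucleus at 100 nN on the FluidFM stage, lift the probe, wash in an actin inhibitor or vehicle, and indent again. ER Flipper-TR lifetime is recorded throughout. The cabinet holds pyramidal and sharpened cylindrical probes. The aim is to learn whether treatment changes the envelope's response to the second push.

1. Mount a sharpened cylinder with a 1 µm aperture and a 50° bevel. Lifting a pyramid appears to stress the cell anew, driving envelope and ER lifetimes beyond their indented levels. Cylinders avoid this, and their more confined loading shows actin effects that pyramids can miss.

2. Approach at 1 µm/s and keep holds and retraction speeds identical, so that both rounds are comparable.

3. Record baseline, the whole hold, the moment after retraction and a frame about five minutes later. Lifting the probe does not guarantee a rested cell, so confirm baseline before dosing.

4. Measure the envelope, ER and contact site separately, since the indented envelope alone conceals how the load spreads.

5. In each round, subtract baseline from the indented lifetime, and the final contact lifetime from the first retracted one. This separates loading from withdrawal. A positive withdrawal value must not be fitted as relaxation.

6. Include untouched and continuously indented cells, because drift and creep also shift this packing-sensitive dye.

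7. Pilot the sequence with vehicle. The guidance rests on little evidence, and the first puncture may alter the second response.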